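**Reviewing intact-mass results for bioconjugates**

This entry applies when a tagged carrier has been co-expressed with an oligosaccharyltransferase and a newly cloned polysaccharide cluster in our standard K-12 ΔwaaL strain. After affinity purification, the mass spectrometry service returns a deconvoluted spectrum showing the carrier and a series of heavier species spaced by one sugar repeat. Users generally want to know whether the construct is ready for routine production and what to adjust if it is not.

These peaks arise when lipid-linked glycan is transferred to carrier in cells that still contain most of their own O-antigen cluster. Those genes yield no O-antigen, yet sometimes depress conjugate output severalfold or more, which induction changes may not overcome.

1. Confirm the genotype and measure conversion first, since some systems need no alteration. Large glycoforms can be under-detected by mass spectrometry, so use an unsaturated tag blot and divide background-corrected ladder signal by ladder plus bare carrier.
2. Establish identity with glycan antiserum and a transferase-free control. Stain ligase-positive cells to exclude failed synthesis.
3. If conversion is low, try removing wbbH through wbbL by Lambda Red, then excise the marker. Retain wecA and precursor genes, and check for dependence on the deleted enzymes, because losing a borrowed activity could hurt.
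4. Compare hosts under identical plasmid and induction conditions, because evidence for the benefit comes from few systems.
5. Choose by purified conjugate sugar per litre, since reduced carrier expression can inflate conversion.
6. If conversion remains low, examine glycan supply and transferase expression, as either can be limiting.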